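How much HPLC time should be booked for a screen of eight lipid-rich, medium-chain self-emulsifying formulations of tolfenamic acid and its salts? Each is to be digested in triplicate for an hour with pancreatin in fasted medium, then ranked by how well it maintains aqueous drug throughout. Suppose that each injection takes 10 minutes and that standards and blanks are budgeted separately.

The workload is formulations × replicates × samples per run × injection time. Only the samples per run are undecided, and they follow from how the concentration can change.

First, each run needs a pre-enzyme reading to show what dispersion achieves and a final reading to show where digestion leaves the drug. That gives 8 × 3 × 2 = 48 injections, or 8 hours.

Second, those two identify the minimum only if nothing lower lies between them. At 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, tolfenamic acid and its decyl phenylalanine ester salt move into dense oil and some precipitate within minutes of meeting enzyme. Most of the salt's drug is back in the aqueous phase at an hour. An 8-hour screen could therefore rank a formulation highly despite a severe early loss.

Third, other compositions need not share that profile, so each needs checking. Sampling just before enzyme and at 5, 15 and 60 minutes gives 8 × 3 × 4 = 96 injections, or 16 hours.

Fourth, the extra injections are useful only if the samples are comparable. Quench lipase on withdrawal, give every tube the same spin (9,800 g, 15 minutes, 37 °C is suitable), and collect aqueous phase free of the oil lying on the pellet. Correct for dilution. A 5- or 15-minute value clearly below both ends across replicates identifies a trough. Rank using the lowest sampled concentration.

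Fifth, repeat screens can keep a single early sample with the two ends, giving 72 injections, or 12 hours. Try about 5 minutes first and adjust to the profiles obtained, since the lowest point may fall elsewhere.

For the initial screen, book 16 hours plus the time for standards and blanks.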